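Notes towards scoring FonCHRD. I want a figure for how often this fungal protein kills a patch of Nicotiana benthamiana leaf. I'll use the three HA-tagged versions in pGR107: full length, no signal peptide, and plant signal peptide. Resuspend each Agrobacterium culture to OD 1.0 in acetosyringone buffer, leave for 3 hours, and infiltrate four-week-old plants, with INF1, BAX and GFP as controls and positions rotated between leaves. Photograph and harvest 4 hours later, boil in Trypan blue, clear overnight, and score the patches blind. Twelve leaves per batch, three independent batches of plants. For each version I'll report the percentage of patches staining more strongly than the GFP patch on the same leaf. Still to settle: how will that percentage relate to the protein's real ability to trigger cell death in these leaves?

The percentage can only reflect the protein's activity if the leaf has had time to make it and respond. Agrobacterium must attach and transfer its T-DNA, which must then reach the nucleus and be transcribed. With pGR107, a potato virus X vector, the insert is expressed from a subgenomic RNA made during viral replication. Useful amounts of protein take roughly one to two days, and even INF1 and BAX usually need about two to four days to kill a patch visibly.

My harvest is at 4 hours. Could the acetosyringone treatment or the sensitivity of Trypan blue close that gap? The 3-hour incubation primes the bacterial transfer machinery, but none of the steps in the plant can begin before infiltration. Trypan blue picks up dead cells before tissue collapses, but their membranes must already have failed. At 4 hours there will be little or no FonCHRD in any patch.

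Any blue will mostly come from syringe wounds and handling, which GFP patches share. If I count only clear differences, all three versions will score near zero. If I count every slight difference, they could approach 50% by chance. INF1 and BAX will look the same, which would tell me that the assay had failed. Blind scoring of 36 leaves would only measure that background more precisely.

I need to move the harvest, watching the leaves daily for a week and staining at a fixed time, around day five, when INF1 and BAX should be clearly positive and GFP still healthy. Spare patches taken at about 48 hours can confirm expression by anti-HA blot.

As planned, the percentage will bear essentially no relation to FonCHRD's ability to kill cells, because a potent inducer and an inactive protein will score alike at 4 hours.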